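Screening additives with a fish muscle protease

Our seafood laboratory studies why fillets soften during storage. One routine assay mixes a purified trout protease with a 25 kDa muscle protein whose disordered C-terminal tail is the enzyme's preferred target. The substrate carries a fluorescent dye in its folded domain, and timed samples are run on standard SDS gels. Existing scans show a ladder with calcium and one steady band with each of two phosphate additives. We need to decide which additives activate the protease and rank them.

Each band in these scans comes from molecules that carry the dye and migrate together. If an additive promotes removal of only about 2 kDa, the shortened protein keeps its dye and can stay within the original band, while the freed peptide is invisible. A steady band is therefore inconclusive. The calcium ladder establishes only that the assay detects deeper cuts.

1. Prepare substrate with a single dye on a cysteine at the very end of the C-terminal tail. This is the essential change, because even a short clip now takes fluorescence out of the parent band.
2. Clear away all unreacted dye, which could otherwise mask small products.
3. Incubate with each additive at matched pH, temperature and ionic strength, since activation can depend on conditions. Sample from time zero to about two hours, and include no-additive and no-enzyme tubes to measure background breakdown.
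4. Separate samples on a Tris-Tricine gel and stop before the front runs off. The smallest peptide may be your only visible product.
5. Scan each lane from top to bottom before staining, because staining and washing can remove peptides or quench the dye.
6. Record activation whenever any product builds up beyond both controls. Requiring large fragments would exclude additives that promote only trimming.
7. Divide parent-band fluorescence by its initial value and fit F(t) = P + (1 − P)exp(−kt), where k is the rate constant and P is the plateau. Rank by k(1 − P), the initial rate, because reactions may level off at different heights. List fragment sizes and any protease self-cleavage separately.
8. Verify that products grow as the parent fades, and test catalytically inactive enzyme to help exclude contaminating proteases.

Whether these phosphates cause trimming is unknown until this test is run. The ranking applies to the purified system and needs separate confirmation in fillets.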